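A mass spectrometrist would naturally assume that triethylamine only adjusts pH. Yet it can carry aldehydes that attach to peptides and produce heavier peaks. Likewise, restoring copper and zinc to the enzyme SOD1 can also oxidize its cysteines, possibly explaining a resistance to aggregation that gets credited to the metals. Both routine treatments alter the thing being studied.

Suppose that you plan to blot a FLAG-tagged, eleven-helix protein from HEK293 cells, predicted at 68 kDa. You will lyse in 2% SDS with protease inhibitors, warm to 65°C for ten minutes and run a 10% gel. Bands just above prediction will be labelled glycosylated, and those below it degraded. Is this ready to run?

Those labels assume that lysis creates nothing new, but conditions strong enough to make one change often make another. Warm SDS is your equivalent of the base or the copper, although here chains stick together. You could end up calling an artifact mature protein and the intact monomer a fragment.

Even at 65°C, direct SDS extraction can convert most of a multipass protein into a discrete aggregate roughly a quarter above the monomer, which can itself run below prediction despite its glycans. Aggregation is irreversible, so split the cells before lysis:

1. Freeze-thaw half with inhibitors, and pellet membranes at 100,000 g for 30 minutes at 4°C.
2. Extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then spin again.
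3. Leave the supernatant overnight in reducing SDS sample buffer at room temperature.
4. Run it beside the other half, prepared as planned. Before labelling anything, mark bands that harsh treatment strengthens at the expense of lower ones as probable aggregates.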